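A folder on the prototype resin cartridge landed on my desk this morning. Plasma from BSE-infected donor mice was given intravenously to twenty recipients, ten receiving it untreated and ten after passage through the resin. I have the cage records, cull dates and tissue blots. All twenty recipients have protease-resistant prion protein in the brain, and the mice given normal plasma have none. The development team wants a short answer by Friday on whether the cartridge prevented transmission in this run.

My first thought with intravenous plasma is to ask which animals are being counted as protected. A mouse with clean brain and spleen blots may still have deposits confined to its spinal cord, or a transmissible neurological illness without detectable abnormal protein. If a device shifts disease towards those forms, it earns credit it does not deserve, and blot-negative recipients need cord immunohistochemistry and lesion scoring.

Here, though, there are no blot-negative recipients. Every exposed mouse is already a confirmed case, so no infection can be hiding among the negatives. Staining cords could not raise either count, and the usual calculation will do.

After the routine check of animal identities and digestion controls, I will enter ten of ten for each arm. One minus the ratio of those attack rates gives an estimated efficacy of zero. I will include an interval suited to small groups and write that the cartridge did not prevent transmission at this dose. Since both arms are saturated, the attack rates cannot exclude partial removal of infectivity.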